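A transcriptional reporter is meant to tell me how strongly a protein switches genes on. My reading warns that two overexpressed variants of unequal potency can score alike by the next day, probably because both have exhausted the cell's capacity to respond.

In brain organoids, a light-driven enzyme making cAMP is placed in cilia or cytosol to learn which location controls cell fate. With prolonged illumination both placements work, possibly because the messenger floods both compartments. Each experiment pushes so hard that the alternatives become indistinguishable.

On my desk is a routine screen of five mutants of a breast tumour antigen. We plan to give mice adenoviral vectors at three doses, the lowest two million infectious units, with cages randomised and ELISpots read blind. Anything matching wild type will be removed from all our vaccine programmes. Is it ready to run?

Here is another fine distinction sought under a powerful stimulus. The vector does the pushing, and my antigens are the alternatives, so a useful mutant could score as ordinary and be lost.

I would have trusted the dose series, since lowering plasmid can rescue the reporter assay. But adenovirus can mask a better antigen even when diluted. Possibly the few cells still transduced each make more than enough.

The elimination rule therefore needs changing. Tied mutants will face wild type again as mRNA in lipid nanoparticles, given intramuscularly as prime and boost. I will pilot 1.5 µg, looking for a clear response well short of the adenoviral one, and then use about ten mice per group. A mutant leaves the programme only when that comparison also rules out a gain worth having.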